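At a glance, I would credit every glowing branch in a fly brain to the target neurons, once the repressor GAL80 had been added to darken the rest. But whole groups of unwanted cells can stay lit, probably because the balance of repressor and activator varies, and their branches get misassigned.

I would also have called a T7 expression plasmid silent in bacteria lacking T7 polymerase. A high-copy one can exceed a scarce protein's native level, possibly through the host's own polymerase. Neither "off" amounts to removal.

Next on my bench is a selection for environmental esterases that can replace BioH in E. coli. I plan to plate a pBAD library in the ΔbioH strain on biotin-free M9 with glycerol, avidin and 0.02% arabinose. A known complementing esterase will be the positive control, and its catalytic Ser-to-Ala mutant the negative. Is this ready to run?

My baseline rests on something disabled but still present, and leftover activity shows when its source is plentiful or the detector sensitive. The mutant is my supposedly dark neuron, while arabinose supplies abundance, as plasmid copies do. With cells needing just a few hundred biotin molecules each, the negative control could grow, and I would discard good plates as contaminated.

The plan needs changing, since an induced nucleophile mutant can make enough biotin to complement. I will add empty vector as the true zero and first streak all three controls on 0.2% glycerol with and without arabinose. If the wild type grows well uninduced, that is where I will score the mutant. Otherwise I will titrate up to the least arabinose that works. Mutant growth confined to the induced plate would still fit a missing nucleophile.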